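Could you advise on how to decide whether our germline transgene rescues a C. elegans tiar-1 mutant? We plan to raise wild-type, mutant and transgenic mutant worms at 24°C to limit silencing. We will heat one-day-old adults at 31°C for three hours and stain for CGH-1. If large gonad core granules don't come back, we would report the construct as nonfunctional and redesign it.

Your 24°C incubator stands out. That rearing nearly abolishes large core granules even in wild type, so a working construct could look dead.

From that design, you could write, "Rescue could not be assessed under these conditions." Writing "The construct is nonfunctional" would overreach, as would declaring that the worms had acclimated.

Raise all three groups at 20°C from hatching, confirm that the transgene remains expressed, and fix immediately after heating. Roughly nine in ten wild-type animals should respond. Postpone any redesign until that control works.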